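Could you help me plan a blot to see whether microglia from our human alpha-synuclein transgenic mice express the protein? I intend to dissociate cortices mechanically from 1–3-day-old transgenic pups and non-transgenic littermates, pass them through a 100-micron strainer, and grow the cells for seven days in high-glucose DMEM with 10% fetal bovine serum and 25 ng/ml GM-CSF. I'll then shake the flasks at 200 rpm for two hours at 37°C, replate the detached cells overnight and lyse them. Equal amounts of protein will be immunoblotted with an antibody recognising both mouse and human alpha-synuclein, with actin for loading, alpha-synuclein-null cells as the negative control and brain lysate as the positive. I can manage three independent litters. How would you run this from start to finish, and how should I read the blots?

I first wonder what else the shake releases. Some astrocytes will detach, but most remain in the adherent layer. At a few percent of the harvest, they would need roughly tens of times more alpha-synuclein per cell than microglia to dominate the band. That is unlikely for cells that usually express little. Rinsing after replating also removes loose neuronal debris, and an Iba1/GFAP-stained coverslip will confirm purity.

Next I consider the medium. GM-CSF changes microglial state as well as yield, and serum could supply traces of bovine alpha-synuclein. Both genotypes receive the same medium, so neither should readily create a transgene-specific band, particularly in washed cells.

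The membrane washes deserve more care, because they can strip this small protein while actin stays put. Abundant brain protein might remain visible as a faint microglial band disappears. Brief membrane fixation and a brain dilution series address that cheaply.

I would genotype the pups, culture them separately, and follow your seven-day growth, shake and overnight replating. I would then wash with cold PBS, lyse in RIPA with protease inhibitors and measure protein by BCA. I would run roughly 20–30 µg per lane on a 15% gel beside null lysate and diluted brain, then transfer to 0.2-micron PVDF. After fixing the membrane in 0.4% paraformaldehyde for 30 minutes, I would rinse, block, probe overnight at 4°C and develop within the linear range, normalising to actin.

I would read a band near 14–17 kDa, present in brain and absent from null cells, as alpha-synuclein. Mouse and human proteins run almost together, so the evidence for transgene expression is a consistently stronger band than in littermates across the three litters, which is what I expect. A human-specific antibody would confirm its identity or resolve equal bands. Blank microglial lanes would mean only that expression is below the detection limit.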